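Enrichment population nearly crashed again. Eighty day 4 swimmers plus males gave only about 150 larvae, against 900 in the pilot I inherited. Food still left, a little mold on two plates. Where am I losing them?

My best bet is that the larvae are never being made, because too few mothers are mating while still fertile. You have about two per mother against eleven in the pilot, and by day 4 self sperm are largely spent, so yield depends heavily on the males. The totals alone can't prove that, so I'd check these in order:

- Mating may be poor. Use well-fed males picked as L4s the day before, two or three per hermaphrodite, with about ten mothers per small central lawn. Let swimmers recover on food and the transfer liquid soak in first.
- The mothers may be effectively older than the pilot's. A day or a few degrees matters, so confirm the temperature and how day 4 was counted.
- FUdR use may differ from the pilot's. Continuous exposure stops eggs hatching, but a brief early pulse can increase progeny from mated day 4 mothers, so check whether that step was dropped. At 23°C, use 25 µM from 48 to 72 hours after egg preparation, then wash onto drug-free plates. The size of the gain is uncertain, so compare pulsed and untreated mothers first.
- The swim selection may be harming them. Keep the time without food short and the liquid shallow, and count the survivors the next morning.
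- Larvae may be lost at collection. L1s stick to plastic and settle poorly, so add 0.01% Triton X-100 to the M9, spin them down, and inspect the discarded liquid.

With food remaining, starvation is unlikely, and a little mold on two plates wouldn't explain a sixfold drop.

Next round, use the same males on ten individually plated mothers from each of three groups: day 1 adults, unselected day 4 adults, and day 4 swimmers. Count eggs and larvae before washing. Few sons from the young mothers implicates the males or mating plates. Low yields from both older groups point to age or a missing pulse, while low yields from swimmers alone point to selection. Many dead eggs suggest aged oocytes or continued drug exposure, and good plate counts put the loss at collection.

Meanwhile, expand the 150 on clean plates for a generation without selection and freeze some, because repeated bottlenecks cost diversity. If the population is mutagenized, it may simply be less fertile than the pilot. If yields stay low, use more mothers or mate on day 3, accepting weaker selection.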